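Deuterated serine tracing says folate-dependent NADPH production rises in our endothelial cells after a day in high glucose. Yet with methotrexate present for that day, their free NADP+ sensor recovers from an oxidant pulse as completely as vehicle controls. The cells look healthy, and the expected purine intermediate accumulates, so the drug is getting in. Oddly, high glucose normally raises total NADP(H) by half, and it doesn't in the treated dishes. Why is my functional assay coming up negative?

Most likely, a day of methotrexate prevented the adaptation you meant to test. Prolonged exposure can inhibit NAD kinase, which makes NADP+, and that would fit the missing rise in NADP(H). This mechanism is unconfirmed in your cells, and blocked purine synthesis could also keep the pool small. Other NADPH sources could then restore that smaller pool normally, and your sensor reports recovery of free NADP+, not flux.

Give high glucose alone for the day, then add methotrexate for the last 30 to 60 minutes and throughout the assay. Look for a plateau short of baseline, even if the half-time is unchanged. Run vehicle, all-day methotrexate and normal glucose controls alongside, and confirm that the pool stays enlarged with late dosing. Adding hypoxanthine to an all-day arm tests the purine explanation.

If recovery is still complete, compare initial rates and partially inhibit G6PD, since its spare capacity can mask a real folate contribution.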